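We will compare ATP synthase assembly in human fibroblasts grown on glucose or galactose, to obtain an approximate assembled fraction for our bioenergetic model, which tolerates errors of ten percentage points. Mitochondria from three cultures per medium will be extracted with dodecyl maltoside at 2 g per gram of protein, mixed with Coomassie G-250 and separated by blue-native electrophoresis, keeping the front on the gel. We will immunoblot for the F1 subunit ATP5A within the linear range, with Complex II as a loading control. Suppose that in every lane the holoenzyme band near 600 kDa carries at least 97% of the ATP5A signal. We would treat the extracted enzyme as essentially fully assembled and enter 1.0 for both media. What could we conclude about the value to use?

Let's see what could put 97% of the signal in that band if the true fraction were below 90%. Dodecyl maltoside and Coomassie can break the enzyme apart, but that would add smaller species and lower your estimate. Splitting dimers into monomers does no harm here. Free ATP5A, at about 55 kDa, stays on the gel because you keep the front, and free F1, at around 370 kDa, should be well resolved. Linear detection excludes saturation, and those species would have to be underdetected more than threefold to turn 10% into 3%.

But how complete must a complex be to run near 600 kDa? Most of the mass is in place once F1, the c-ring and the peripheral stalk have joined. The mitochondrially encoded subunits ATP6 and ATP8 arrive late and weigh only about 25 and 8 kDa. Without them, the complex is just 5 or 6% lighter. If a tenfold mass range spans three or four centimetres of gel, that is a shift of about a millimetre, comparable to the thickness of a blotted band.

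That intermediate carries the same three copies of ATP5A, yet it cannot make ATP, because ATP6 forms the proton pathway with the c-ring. Is there any sign that these cells would pile it up? I'd expect that if they couldn't make enough ATP6 or ATP8, but you've only changed their sugar, and fibroblasts growing on galactose rely heavily on mitochondrial ATP synthesis. Stalled assembly also tends to leave more than one trace. The unfinished complex is comparatively fragile, so free F1 or F1 attached to the c-ring usually shows up lower in the lane. Here everything below the main band totals 3% at most, in every culture from both media, even after exposure to detergent and dye.

To break your tolerance, then, we'd need a substantial pool of intermediate that has no evident cause, sheds almost nothing and never shows as a lower band. A trace could certainly be hiding there, but a trace won't matter to a model that accepts ten points of error. The handling artefact we do have reason to expect works in the safe direction, since undoing it would move 97% closer to 100%.

I'd read the result as you propose, with the extracted enzyme essentially fully assembled, and put 1.0 into the model for each medium.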